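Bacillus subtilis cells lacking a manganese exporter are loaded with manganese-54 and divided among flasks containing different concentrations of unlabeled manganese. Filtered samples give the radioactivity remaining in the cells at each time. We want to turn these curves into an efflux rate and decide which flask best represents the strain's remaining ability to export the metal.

Let C be cellular label, M the exportable manganese pool, and J the total export flux. Exporters cannot distinguish isotopes, so, ignoring reuptake, dC/dt = −J × C/M. With J and M steady, C(t) = C0 × exp(−kt), where k = J/M and the initial rate is k × C0.

External manganese at concentration U reduces tracer uptake to the fraction (Km + L)/(Km + L + U), for tracer concentration L and uptake constant Km. This seems to favor the strongest chase.

However, dM/dt is roughly influx minus J. Once influx exceeds export capacity, M grows while J levels off or is inhibited. Thus k can fall even when total export does not.

The chase must therefore suit the strain. Measure its half-inhibitory concentration for growth and start near a tenth of that, well above the tracer. At several doses, measure total manganese by ICP-MS before and after chasing. Reject doses where k falls while manganese soars. The supporting evidence concerns zinc in one species, so let these measurements decide for manganese.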